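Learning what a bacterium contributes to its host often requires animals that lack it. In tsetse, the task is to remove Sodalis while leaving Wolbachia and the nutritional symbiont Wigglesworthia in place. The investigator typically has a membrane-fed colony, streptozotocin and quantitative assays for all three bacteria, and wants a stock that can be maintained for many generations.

Keep the dose down to 0.5 µg/ml of blood and supply it at every meal, from emergence through reproduction. This yields Sodalis-free offspring from mothers that go on breeding. It is tempting to accept any dose that spares Wigglesworthia, but 2.5–20 µg/ml leaves that symbiont intact while causing ovarian atrophy. Such females bear one larva at most.

Feed about every two days and mate females three to four days after emergence. Since an initial birth can precede sterility, follow larvae per surviving female for two or more cycles alongside untreated controls. Hold every cycle's pupae separately.

Examine the offspring for Sodalis by single-copy qPCR and microaerophilic culture, with untreated flies as positives. For the other symbionts, compare genome copies per host genome with those of controls of equal age. Breed cleared flies together without antibiotic, verify the next generation, and monitor at two-week intervals.

Support comes from just one Glossina morsitans morsitans colony fed defibrinated horse blood. Other tsetse species or diets need a pilot near this dose, and transfer to other insects cannot be assumed.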